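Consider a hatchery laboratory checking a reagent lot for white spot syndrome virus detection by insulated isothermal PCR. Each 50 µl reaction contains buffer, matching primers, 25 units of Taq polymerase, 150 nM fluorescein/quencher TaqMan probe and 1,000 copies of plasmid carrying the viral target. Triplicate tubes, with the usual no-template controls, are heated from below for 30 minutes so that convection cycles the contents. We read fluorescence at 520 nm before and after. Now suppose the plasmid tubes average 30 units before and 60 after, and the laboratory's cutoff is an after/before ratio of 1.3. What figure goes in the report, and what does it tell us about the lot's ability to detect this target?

We start with what each reading represents. The 30 units before heating are background, largely from intact probe whose fluorescein is incompletely quenched. As convection carries the mixture through hot and cooler regions, Taq copies the target and cuts probe bound in its path, separating dye from quencher. Dividing the final reading by the first gives 60/30, or 2.0.

We might wonder whether heat, the generous amount of polymerase or amplification of unrelated DNA could free the dye without the probe finding its target. To mislead us, that would have to raise fluorescence by at least 30% just to reach the cutoff, and by 100% to explain our reading. DNA probes routinely withstand longer PCR runs than this with little breakdown. Taq's nuclease strongly prefers a strand paired to a template, so extra enzyme does little to free probe. Primer dimers and other stray products lack the probe's binding site, and a purified plasmid offers little unrelated sequence to amplify. The no-template tubes also share the same heat, enzyme and probe, so any such breakdown would show there as well. We expect them to stay near a ratio of 1, and we record them as the usual condition for a valid run.

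Meanwhile, 1,000 copies of a matching target should amplify readily in 30 minutes, so sequence-specific cleavage is the natural explanation for the doubling. Because this is an endpoint reading, we treat it as a positive or negative result rather than a measure of copy number.

We report an after/before ratio of 2.0, comfortably above the 1.3 cutoff. The result is positive, and the lot detects the white spot syndrome virus target at 1,000 plasmid copies per reaction.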